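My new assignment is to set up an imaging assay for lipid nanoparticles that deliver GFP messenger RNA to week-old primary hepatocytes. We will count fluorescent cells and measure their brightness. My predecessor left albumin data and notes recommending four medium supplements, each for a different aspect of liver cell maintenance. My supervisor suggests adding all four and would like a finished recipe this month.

Albumin cannot tell me whether these cells will take up and translate RNA. Malaria liver assays offer a warning here, because a cocktail that preserves differentiation supports parasites poorly even though several ingredients help separately. I do not know whether nanoparticles will behave similarly, so I will check. I will run base medium, each supplement alone and all four together, using one donor and particle batch. Across three independent runs, I will score positive cells, brightness and nuclei separately. The combination stays only if its GFP readout exceeds both the base and the best single supplement.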